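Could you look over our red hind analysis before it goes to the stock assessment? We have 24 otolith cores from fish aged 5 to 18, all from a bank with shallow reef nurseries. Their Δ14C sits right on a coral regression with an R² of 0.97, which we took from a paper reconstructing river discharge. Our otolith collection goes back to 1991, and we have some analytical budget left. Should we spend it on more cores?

Your coral was chosen to record river discharge, so it may not represent the water your fish grew in. Check whether it was one colony or sampled only in unusual years. Its R² says nothing about its level relative to fish, and even a river-influenced coral can read high. More cores would leave that question open.

Spend the money on 25 to 30 archived adult otoliths spread across sites and three decades. Mill the edges about 0.2 mm deep on the ridges beside the sulcus, assign each its formation midpoint, and fit Δ14C against date with 95% prediction intervals. Compare slope and level with the coral where the years overlap.

Because your cores match the coral, counted age minus true age is roughly −(coral − edge Δ14C) / |slope|. At a decline of 2.3‰ yearly, a 5‰ coral excess would make your fish about two years older than reported.

Finally, sum the squared core residuals from the edge line for age shifts of −3 to +3 years. A minimum at zero supports your counts, although a one-year bias may escape detection.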